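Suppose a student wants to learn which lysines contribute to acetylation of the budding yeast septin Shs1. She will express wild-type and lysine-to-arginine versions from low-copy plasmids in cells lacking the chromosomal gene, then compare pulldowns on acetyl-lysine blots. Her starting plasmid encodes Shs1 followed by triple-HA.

**1. What should she change before making mutants?**

She should remove triple-HA. Like C-terminal GFP, it greatly reduces the Shs1 acetyl-lysine signal, leaving little room to detect further losses.

**2. Must she abandon plasmids?**

No. Once the tag is gone, plasmid-borne Shs1 gives as much signal as the untagged genomic protein.

**3. How should she recover and compare the variants?**

She should purify them through Cdc11-GFP, using an empty-vector control to identify the Shs1 band. After normalizing each blot signal to silver-stained Shs1, she should pursue the substitutions that fall below untagged wild type.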